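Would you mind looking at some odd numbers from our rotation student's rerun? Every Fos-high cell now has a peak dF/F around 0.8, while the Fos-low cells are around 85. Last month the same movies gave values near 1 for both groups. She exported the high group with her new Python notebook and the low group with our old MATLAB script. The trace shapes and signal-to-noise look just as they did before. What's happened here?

It's almost certainly a units mismatch, with the Python notebook exporting dF/F as a fraction and the MATLAB script exporting percent. That makes 85 equivalent to 0.85, right beside 0.8, and explains the unchanged shapes and signal-to-noise.

To confirm, run one cell through both and check for a factor of 100. Since last month's values were near 1, look for a percent option or an added multiplication in the MATLAB script, or a later division that she skipped.

Then re-export both groups through one pipeline, so that differences in baseline or neuropil handling can't masquerade as a Fos effect, and rerun anything that used a fixed dF/F threshold.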